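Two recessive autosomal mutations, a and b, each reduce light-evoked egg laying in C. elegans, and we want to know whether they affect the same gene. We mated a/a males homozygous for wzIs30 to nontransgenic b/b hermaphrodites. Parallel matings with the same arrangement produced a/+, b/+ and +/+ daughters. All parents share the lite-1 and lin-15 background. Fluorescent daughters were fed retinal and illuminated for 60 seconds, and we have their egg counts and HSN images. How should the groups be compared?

Start with how a count arises. Light excites the HSNs, the HSNs signal to the egg-laying muscles, and eggs are released. A low count can therefore come from weak signaling or from a neuron that developed badly.

Let d be the fraction of animals whose HSNs are damaged by the transgene. Let S be the mean count in undamaged animals and D the mean in damaged ones. The expected count is then:

mean = (1 − d)S + dD.

Next, consider when d matters. Some wzIs30 homozygotes develop abnormal HSNs. If a mutation increases that susceptibility, d differs between groups, and their means can differ even when S is identical. A matched control does not remove this difference. That is the reason to avoid assaying homozygous stocks.

Now trace the transgene in these matings. Each father contributes one copy and each mother contributes none. Self progeny do not fluoresce and were not picked. Every scored animal thus has exactly one copy, a dose at which HSNs normally develop properly and respond readily to light. The damage associated with two copies is absent, so the expression reduces to mean = S. No further cross or correction is needed, and the ordinary complementation analysis applies.

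1. Calculate the mean count and its confidence interval for each of the four genotypes.
2. Compare a/+ and b/+ with +/+, to confirm that each mutation is recessive in this assay.
3. Compare a/b with those controls. If the mutations affect different genes, each parent supplies the working copy that the other lacks, so laying should be normal. If they affect the same gene, neither does, so laying should be low.
4. Read low a/b counts as failure to complement, which usually means one gene, and confirm by sequencing.
5. Look through the HSN images as usual before describing the gene's role, since a mutation can alter development by itself.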